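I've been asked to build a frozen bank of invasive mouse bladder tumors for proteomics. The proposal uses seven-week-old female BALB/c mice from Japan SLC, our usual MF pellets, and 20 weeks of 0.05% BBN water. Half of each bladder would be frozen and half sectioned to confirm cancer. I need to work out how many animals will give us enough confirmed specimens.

First I should change the order to C57BL/6J males. With the proposed females and feed, fewer than one bladder in five would contain cancer. Most of these mice get invasive carcinoma in a ureter or renal pelvis, which is probably why they waste and die early. Buying more would mean throwing away most of the tumors with the carcasses.

Could I change the food instead? AIN-93G with no added alanine, from a week before BBN, gives bladder cancer in nearly half by week 17 and almost no upper tract cancer. Nobody has pinned down why, and it would tie our bank to a special diet.

If we wanted upper tract specimens too, I would keep a small pilot of females on MF and follow their weight and drinking. I would section both pelves, both whole ureters and the bladder at decline, death or week 17, because one side alone can miss the tumor.

The request is for bladder tissue, though. I'll order the males and write one fixed diet into the protocol.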